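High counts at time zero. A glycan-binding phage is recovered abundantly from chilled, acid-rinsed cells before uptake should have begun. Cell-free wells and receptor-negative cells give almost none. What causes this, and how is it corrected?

The likeliest cause is receptor-bound phage surviving the acid rinse on the cell surface. Your controls argue against sticking to plastic or nonspecific binding, and multivalent glycan binding can resist low pH.

Strip by competition instead, since excess soluble glycan occupies the phage's binding sites and lets it wash away. Try three cold ten-minute washes, starting around 0.1 to 0.2 M for a simple sugar, or 0.1 to 1 mg/mL heparin for a heparan sulfate binder. For a polysialic acid binder, use 1 mg/mL colominic acid in medium, three times for five minutes at 37°C, bearing in mind that warming permits some uptake. Finish with five PBS washes.

Adding 0.5 M NaCl to the acid rinse may help if binding is electrostatic, but acid can damage cells. If the phage is M13, the fallback is subtilisin, about 3 mg/mL for 30 to 60 minutes. Proteases only partly inactivate some phages, so confirm killing at your working temperature, and inhibit the enzyme before lysis.

Less likely, the cells warmed enough during handling to take some up. Keep plates on a metal block in ice, and prechill the buffers and centrifuge.

To distinguish these, stain chilled, rinsed cells with anti-phage antibody, with and without permeabilization. A bright rim on intact cells means failed stripping, whereas puncta seen only after permeabilization mean entry.

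Compare the strips side by side on chilled and 37°C samples, and keep whichever gives the best warm-to-cold ratio, ideally tenfold or more, with the cells still intact. In every assay, titer identically treated, unlysed cells to estimate leftover surface phage. Subtract that count from the lysed titer only once it is a small part of the signal.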